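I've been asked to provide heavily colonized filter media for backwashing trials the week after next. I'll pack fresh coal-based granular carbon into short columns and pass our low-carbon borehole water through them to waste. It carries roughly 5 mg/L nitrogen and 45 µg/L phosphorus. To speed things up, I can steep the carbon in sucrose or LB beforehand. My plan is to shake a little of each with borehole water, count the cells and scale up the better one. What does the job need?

I should load the carbon with sucrose and schedule the backwashing for about day eight of flow. My shaken screen would probably send me to LB, because mineral shortage holds back growth on sucrose in a closed vessel of such water. With once-through flow, I can expect sucrose to give around five times the attached cells that LB does at the early peak. Any comparison I make therefore belongs in columns at the working flow.

I'll shake each gram of washed, dried carbon with 4 mL of sterile 5.9 g/L sucrose for 24 hours at 150 rpm and room temperature, followed by 24 hours in sterile purified water. Then I'll run it in upflow at 3.3 m/h with about two minutes of contact.

The advantage is known only for the top layer, so I'll collect my media there. Extra cells will wash out for about a fortnight, which is fine for a line going to waste. By two months the cell count would resemble that of untreated carbon, so I'll start a fresh column eight days before each trial.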